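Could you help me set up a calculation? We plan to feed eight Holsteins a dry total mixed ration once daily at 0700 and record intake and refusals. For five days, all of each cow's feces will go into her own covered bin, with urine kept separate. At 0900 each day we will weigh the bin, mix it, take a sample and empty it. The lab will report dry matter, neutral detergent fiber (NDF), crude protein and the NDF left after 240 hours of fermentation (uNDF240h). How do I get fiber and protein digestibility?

Your 0900 sample is fine. The hour matters when feces are grabbed fresh from cows fed this way, because the fecal nutrient-to-marker ratio can cycle daily, and samples taken 0–4 hours after feeding can underestimate digestibility. Your bin holds the whole day's output, so every part of any cycle is already in it.

1. Mix each bin thoroughly, and keep the same fraction of its weight each day.
2. Combine those portions by cow for analysis, and analyze the feed and refusals too.
3. Calculate each nutrient's intake as the amount offered minus the amount refused.
4. Calculate its output as fecal dry matter weight multiplied by its fraction of that dry matter.
5. Calculate apparent digestibility (%) = 100 × (intake − output) / intake, using five-day totals.

You do not need uNDF240h for this calculation, since you are weighing the output directly. Keep the 0900 routine, and report NDF and crude protein digestibility from the total collection.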